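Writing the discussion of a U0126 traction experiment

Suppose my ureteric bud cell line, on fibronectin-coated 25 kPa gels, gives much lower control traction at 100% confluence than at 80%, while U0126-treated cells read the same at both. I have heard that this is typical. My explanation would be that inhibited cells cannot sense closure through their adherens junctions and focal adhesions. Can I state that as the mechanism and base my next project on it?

You can propose it, but you cannot state it as a finding. The pattern itself is real in this system. Controls pull almost three times harder at about 80% than at 100%, and inhibited cells show no detectable shift, which leaves them below controls in open sheets and above them in closed ones.

Faulty sensing at adhesions is an unproven explanation, and traction maps alone cannot establish it. Your account also assumes that closure is what relaxes the controls, although differences between culture runs could move that baseline too.

Test that assumption first. Seed one passage at two densities on one gel batch so that both coverages are ready on the same day. Include vehicle and U0126 at each, with equal exposure. Measure root mean square traction over the covered area, count cells per area, and repeat independently.

In the paper, write that control traction differed between coverages while treated traction stayed flat, and offer sensing as a hypothesis. Make the four-condition run the next project's first experiment, ahead of any direct tests of adhesions.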